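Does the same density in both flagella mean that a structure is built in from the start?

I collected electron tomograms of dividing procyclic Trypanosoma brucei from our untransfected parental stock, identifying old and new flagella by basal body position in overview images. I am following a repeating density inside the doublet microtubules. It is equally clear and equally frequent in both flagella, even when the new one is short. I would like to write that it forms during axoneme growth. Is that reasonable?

Best answer: It is. The time to hesitate over an old and a new flagellum looking alike is when you are watching a tagged protein. Standard C-terminal tagging in T. brucei swaps out the regulatory 3′ untranslated region and adds a domain that may upset interactions. A component that normally waits until the flagellum matures can then turn up in the growing one, still correctly localised.

Your cells were never transfected, and you are looking at the structure directly. There is no construct that could have shifted its timing, so you can take the comparison at face value.

To put a number on it, count the densities per micrometre of scorable doublet, using comparable regions and similar image quality in the two flagella. Calculate new divided by old for each cell, and show this against how long the new flagellum has grown. Values around one, including in the short flagella, justify saying that the structure forms during axoneme growth. Word the claim in terms of the structure, since these images alone do not identify its proteins.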